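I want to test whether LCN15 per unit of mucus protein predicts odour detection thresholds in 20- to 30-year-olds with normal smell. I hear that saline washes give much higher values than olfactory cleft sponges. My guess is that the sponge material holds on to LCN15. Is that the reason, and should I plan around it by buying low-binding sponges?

Retention is possible, but nobody has established the cause, so a different sponge may fix nothing. The difference itself is dependable: in your population, head-down lavage gives roughly tenfold more LCN15 per unit protein. Sponge fluid can fall below the ELISA's range at working dilution, which would weaken your correlation.

After threshold testing, have volunteers kneel with forehead on the floor. Instil 1 mL of 37 °C saline into one nostril, wait 1 minute and collect on standing. Assay at 2.5 µg/mL total protein. Skip the new sponges and relate thresholds to lavage ratios.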